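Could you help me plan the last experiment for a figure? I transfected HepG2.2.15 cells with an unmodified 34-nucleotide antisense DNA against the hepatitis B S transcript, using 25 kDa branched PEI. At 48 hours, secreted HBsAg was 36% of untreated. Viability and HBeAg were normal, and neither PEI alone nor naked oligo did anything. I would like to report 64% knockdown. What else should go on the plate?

Add a non-targeting 34-mer complexed with PEI, matching strandedness, backbone, dose and PEI-to-DNA mass ratio. Short DNA in branched PEI can roughly halve secreted HBsAg without targeting anything, while viability and HBeAg stay normal. PEI alone, naked oligo and PEI with plasmid all miss this.

Calculate specific knockdown as 1 − T/C, where T and C are the targeting and control signals. If C were 45%, your 64% would become 20%. Evidence comes mainly from one cell line, so measure C yourself, then repeat both oligos with another carrier.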